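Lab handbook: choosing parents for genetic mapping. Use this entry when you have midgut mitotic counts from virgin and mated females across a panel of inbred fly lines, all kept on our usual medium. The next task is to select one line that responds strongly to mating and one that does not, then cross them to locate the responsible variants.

Validate each apparent nonresponder before crossing it. Ranking ratios alone could leave you mapping sensitivity to spoiled food.

1. Read the absolute counts. A ratio near one can mean that virgins are abnormally high.
2. Hold fresh virgins under the panel's conditions and examine their food daily. Microbial slime can form despite preservative, probably because larvae are absent, and can stimulate enough division to conceal the response.
3. Where slime develops, take Nipagin from 1.5 to 3 g/L and flip every one or two days. Treat all lines and both mating groups alike, including solvent, so diet stays comparable.
4. Confirm clean food, normal survival and normal fecundity. This dose is a working suggestion that lacks formal testing, and it can alter the microbiota.
5. Remeasure under old and new conditions, replicating by vial. Log surfaces and report slimy vials, excluding them from the final ranking by prior rule. A response that emerges as virgin counts fall was probably masked.
6. Accept a nonresponder only with confirmed mating, quiet virgin guts and a confidence interval excluding a meaningful response, because every later cross depends on that label.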